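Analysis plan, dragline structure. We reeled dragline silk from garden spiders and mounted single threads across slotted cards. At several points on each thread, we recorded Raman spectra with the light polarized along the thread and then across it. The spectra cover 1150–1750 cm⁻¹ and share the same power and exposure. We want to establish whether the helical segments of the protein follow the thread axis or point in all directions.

The helical amide I signal at 1658 cm⁻¹ sums scattering from α- and 3₁-helices, which can share a thread. When aligned, they favor opposite polarizations and can cancel, imitating disorder. Our conclusion will therefore also rest on the helical bands at 1266, 1241 and 1416 cm⁻¹.

We will fit each pair jointly with Gaussian–Lorentzian peaks, sharing positions, widths and shapes and preserving relative intensities. Peak heights will give P = (I∥ − I⊥)/(I∥ + I⊥), with uncertainties from replicates and about 15 perturbed refits.

We will report "consistent with random" only if every helical band is near zero with small uncertainty. Near-zero amide I with clearly polarized 1266 and 1416 bands will indicate oriented helices, probably of both types. Opposite amide I and III signs will indicate one dominant type, assuming axial alignment: α if amide I is positive, 3₁ if negative. Anything else will be inconclusive, including polarization at 1241 alone, where β-sheets contribute.

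Evidence for cancellation is still limited, so we will cross-check orientation by polarized infrared near 1265 cm⁻¹.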